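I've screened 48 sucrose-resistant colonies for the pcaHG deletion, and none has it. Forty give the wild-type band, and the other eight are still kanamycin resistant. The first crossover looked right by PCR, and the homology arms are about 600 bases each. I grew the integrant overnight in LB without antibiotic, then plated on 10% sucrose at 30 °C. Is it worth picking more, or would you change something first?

Change something first. Forty wild types out of forty resolved colonies suggests the deletion is being selected against or one crossover is strongly favored. Your arms are long enough, and pcaHG should be dispensable on LB.

- Sequence both plasmid arms and check both integration junctions, since a faulty arm forces resolution back to wild type.
- Repeat with several independent integrants, ideally one through each arm. Use salt-free LB with sucrose, and discard kanamycin-resistant colonies before PCR.
- Patch 100 to 200 colonies onto minimal plates with 5 mM 4-hydroxybenzoate or glucose. Test those growing only on glucose, using primers outside the arms.

If everything still reverts, check whether the deletion disrupts a neighboring gene, then rebuild with 1 kb arms flanking a removable resistance marker.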